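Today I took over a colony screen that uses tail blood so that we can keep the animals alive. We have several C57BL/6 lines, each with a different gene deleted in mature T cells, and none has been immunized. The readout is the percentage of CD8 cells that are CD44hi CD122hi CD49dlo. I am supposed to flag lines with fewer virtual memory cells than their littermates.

I could miss real hits, because Ly49+ regulatory CD8 cells share this gate and may persist when virtual memory cells vanish. They seem to tolerate T-bet loss, for instance, and they peak in midlife, so no fixed subtraction works.

I will include the Ly49 antibody 14B11, split every animal's gate, and score lines on Ly49− cells as a percentage of CD8 cells, recording Ly49+ cells alongside. The evidence comes from spleen and is not unanimous, so I will first compare blood with spleen in a few spare mice, checking Helios enrichment in the Ly49+ cells.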